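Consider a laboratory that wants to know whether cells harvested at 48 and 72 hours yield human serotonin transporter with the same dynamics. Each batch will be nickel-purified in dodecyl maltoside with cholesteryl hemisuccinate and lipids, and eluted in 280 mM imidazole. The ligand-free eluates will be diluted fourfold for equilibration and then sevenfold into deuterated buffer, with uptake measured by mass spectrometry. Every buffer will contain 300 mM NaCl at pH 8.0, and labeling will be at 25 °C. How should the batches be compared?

An additive present equally in two samples drops out of an uptake difference only if it affects both alike. Detergent-solubilized serotonin transporter can break that condition when ions are compared. Its K+ samples exchange more in several regions when they contain imidazole, most likely through the action of imidazole itself, whereas its Na+ samples show no substantial change. A comparison of those ions therefore calls for dialysis into each buffer.

Here, however, both batches are ligand-free and stay in Na+ throughout. That is the unaffected state, and there is no ion swap in which sodium from the eluate could contaminate a potassium sample. The ordinary procedure applies.

1. Match the protein concentrations using elution buffer, and keep detergent and lipid levels the same.
2. Dilute each eluate fourfold into the NaCl buffer and equilibrate for the same time. Imidazole is now at 280/4 = 70 mM.
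3. Dilute sevenfold into deuterated buffer at 25 °C, which leaves 10 mM imidazole. Label in triplicate at each of several times.
4. Quench in cold acidic buffer, digest and measure all samples identically, interleaving the batches in the run order.
5. For each peptide found in both batches, subtract the mean uptake of the 48-hour batch from that of the 72-hour batch at each labeling time.
6. Judge each difference against replicate error, and look for agreement among overlapping peptides.

A difference that passes these tests is a difference between the batches. Assigning it to harvest time requires independent preparations, as in any batch comparison, because repeated labeling of one preparation does not capture variation between purifications.

The laboratory has no need to add dialysis for this question. It should dilute the eluates as planned and compare their uptake directly.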